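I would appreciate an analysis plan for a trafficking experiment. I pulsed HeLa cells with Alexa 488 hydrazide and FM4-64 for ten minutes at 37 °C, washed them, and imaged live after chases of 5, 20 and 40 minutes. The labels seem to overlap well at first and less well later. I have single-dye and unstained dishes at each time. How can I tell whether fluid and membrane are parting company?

Most people would begin by counting double-labelled endosomes at each chase time, and that is the right approach here. Warm pulses can mislead in plants and algae, where a wall may let one tracer through ahead of the other. Such cells call for about 45 minutes of joint loading on ice. HeLa cells have no wall, so both of your tracers had immediate access to the surface and your pulse is suitable.

Use the control dishes to correct for background and spectral spillover. Identify puncta with consistent criteria, and make sure that movement has not displaced one channel from the other. In each cell, express the number containing both tracers as a fraction of all those containing Alexa. Plot this against chase time, using independent experiments as replicates.

Check that FM4-64 remains comfortably detectable at the late times, since bleaching or dye loss would also reduce the fraction. If the decline survives those routine checks, you can reasonably read it as fluid and membrane separating after uptake. Recycling and late-endosome markers would then show where each goes.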